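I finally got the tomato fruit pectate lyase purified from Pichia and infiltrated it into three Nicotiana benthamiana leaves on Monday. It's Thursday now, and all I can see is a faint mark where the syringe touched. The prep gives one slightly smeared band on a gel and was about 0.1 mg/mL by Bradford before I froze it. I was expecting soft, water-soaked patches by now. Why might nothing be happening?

Most likely the prep has too little activity to macerate a leaf. Plant pectate lyases tend to be much weaker than the soft rot enzymes that give water-soaked patches, and yours may also have suffered on freezing. The smear is probably Pichia glycosylation, which doesn't tell you whether it works.

Assay a thawed aliquot before infiltrating again. Use 0.2% polygalacturonic acid with 0.5 mM CaCl2 in 50 mM Tris, pH 8.5, and in acetate, MES, Tris and glycine buffers spanning pH 4 to 10 to find its optimum. Follow absorbance at 232 nm for 30 minutes, or several hours if slow. Include boiled enzyme and a commercial bacterial pectate lyase. If only the commercial one works, test fresh, unfrozen protein, and store future batches concentrated in 10 to 20% glycerol.

If yours is active, the buffer or the leaf is probably the obstacle. A pectate lyase infiltrated far from its optimal pH may barely mark a leaf. The apoplast also sits near pH 5.5, well below the usual optimum, and much of its pectin is methylesterified. Concentrate the enzyme five to tenfold and exchange it into its best buffer with calcium, removing any phosphate or EDTA. Vacuum infiltrate leaf discs and float them in it overnight, which holds the pH, with the same controls plus that buffer alone, since acid or alkali can itself injure leaves. Prod them with forceps, since softening can be invisible.

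If they stay firm, try washed cell walls from mature green tomatoes and measure released uronic acids, as that is closer to its natural job.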